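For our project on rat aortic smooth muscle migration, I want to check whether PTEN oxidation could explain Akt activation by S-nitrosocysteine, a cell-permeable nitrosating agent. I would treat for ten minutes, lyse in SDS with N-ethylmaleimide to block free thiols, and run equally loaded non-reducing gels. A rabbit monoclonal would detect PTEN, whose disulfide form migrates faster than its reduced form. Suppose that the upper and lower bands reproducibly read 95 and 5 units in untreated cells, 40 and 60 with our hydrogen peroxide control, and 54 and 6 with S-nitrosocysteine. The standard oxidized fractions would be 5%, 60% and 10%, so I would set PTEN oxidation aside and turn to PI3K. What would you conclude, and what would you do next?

Your oxidized fraction is the lower band divided by the sum of both bands. It represents PTEN oxidation only if modified PTEN enters the gel, runs at the lower position and is still recognised by the antibody. The sums offer a check on that. Untreated cells total 100 and peroxide-treated cells total 100, but S-nitrosocysteine gives only 60. The upper band has lost 41 units while the lower has gained one, so your 10% describes only the PTEN you can still see.

Uneven loading or erratic transfer is a poor explanation, given equal loading and reproducible values. Nor does the antibody seem to under-read the ordinary disulfide form, because peroxide conserves the total. However, that control validates only the product peroxide makes, and a nitrosating agent can make others.

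Nitrosated cysteines can react onward to form disulfides with other proteins, which would move PTEN up the gel, perhaps as a faint smear. A modification could also obscure the single epitope your monoclonal recognises. Alternatively, PTEN could really have been degraded or lost during preparation. Losing 40% in ten minutes would be fast for degradation, so I favour a thiol modification, with moderate confidence. Simple S-nitrosylation would barely shift the protein, so even the remaining upper band is not necessarily active enzyme.

These possibilities can be separated with the lysates you already have. If disulfides or another reducible modification hide PTEN, reduction should bring the total back to the untreated level. If the protein is gone or irreversibly altered, the deficit should persist. Recovery would mean that up to about 46% of the original signal is in oxidized forms, approaching your peroxide control, although it would not yet prove that this activates Akt.

I would conclude that little of the usual intramolecular disulfide accumulates, but that PTEN remains a serious candidate. Before turning to PI3K, run all three lysates with and without DTT, blot the whole lane including the top of the gel, and see whether the missing 40 units return.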